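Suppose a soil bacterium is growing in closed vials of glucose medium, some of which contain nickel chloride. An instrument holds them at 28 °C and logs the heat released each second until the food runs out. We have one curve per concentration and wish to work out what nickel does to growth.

Fit each metabolic phase separately, plotting heat flow P against cumulative heat H. Biomass tracks H, while remaining nutrient tracks H0 − H, where H0 marks exhaustion. Multiplying biomass by a saturating growth rate gives

P = r0·H·(H0 − H)/(H0 − H + Hf).

Here r0 is maximal rate, and larger Hf means weaker apparent affinity. Initially, P/H approaches r0·H0/(H0 + Hf), so simultaneous increases in r0 and Hf can cancel, and later phases never enter. Therefore compare both parameters with the nickel-free control in every phase, varying the fitted range to check stability.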